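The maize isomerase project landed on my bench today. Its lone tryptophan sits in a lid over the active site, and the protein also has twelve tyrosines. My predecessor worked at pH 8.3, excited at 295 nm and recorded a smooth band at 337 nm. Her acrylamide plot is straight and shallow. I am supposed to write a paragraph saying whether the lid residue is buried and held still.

Burial is tempting, but that reading assumes a single emitter. Choosing 295 nm only excludes neutral tyrosine. Any of these twelve with a pKa around 8 would be largely tyrosinate, which absorbs there and emits at 340-345 nm. The initial slope would then be an intensity-weighted average, so a sheltered tyrosinate could conceal an accessible lid. Straightness cannot rule that out.

My first job is therefore to swap the tryptophan for phenylalanine and repeat the scan with concentration, pH and settings matched. If almost nothing comes back, her data can be read normally.

If I see a band, I will follow the mutant's 295 nm absorbance against pH beside free tyrosine, checking purity and folding too. Subtracting its spectrum would only be approximate, since the mutation may change the background.

To see the lid alone, I would incorporate 7-azatryptophan using an auxotroph, excite at 310 nm and collect near 380 nm. Unlabelled enzyme must give no band, and labelled enzyme must keep its kinetics. Anisotropy decay would then distinguish a mobile residue, near 1 ns, from one tumbling with the whole protein.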